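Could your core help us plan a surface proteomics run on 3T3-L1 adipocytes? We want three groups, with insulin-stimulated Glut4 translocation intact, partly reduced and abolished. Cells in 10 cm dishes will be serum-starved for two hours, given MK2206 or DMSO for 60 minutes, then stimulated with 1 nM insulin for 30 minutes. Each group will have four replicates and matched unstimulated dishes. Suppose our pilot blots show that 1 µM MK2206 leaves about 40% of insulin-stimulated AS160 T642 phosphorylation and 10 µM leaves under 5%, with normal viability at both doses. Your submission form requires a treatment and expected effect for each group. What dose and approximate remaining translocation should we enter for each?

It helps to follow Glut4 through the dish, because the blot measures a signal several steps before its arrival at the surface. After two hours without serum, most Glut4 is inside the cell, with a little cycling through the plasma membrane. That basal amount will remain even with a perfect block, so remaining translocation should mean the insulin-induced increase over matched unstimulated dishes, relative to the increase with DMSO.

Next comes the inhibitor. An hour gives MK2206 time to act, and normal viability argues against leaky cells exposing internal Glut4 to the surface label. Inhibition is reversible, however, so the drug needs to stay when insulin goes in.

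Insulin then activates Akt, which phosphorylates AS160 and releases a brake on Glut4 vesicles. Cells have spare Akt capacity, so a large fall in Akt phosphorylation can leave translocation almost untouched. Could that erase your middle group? Or could you lose that group the opposite way, with nothing moving at 1 µM? The fall in a downstream substrate suggests that Akt's reserve has been overcome, but it does not show that the remaining 40% achieves anything. T642 is one site on one of several substrates, and vesicle release could require more signal than is left.

Following the pathway cannot decide this, and the useful doses come only from a small amount of experimental data. Under these conditions, translocation is typically gone at 1 µM despite a persistent T642 band, and is halved somewhere below 0.1 µM. Why the two readouts separate is unclear. Laboratories do not all get the same result, so surface Glut4 in your own cells should have the final say.

Enter DMSO for intact (100%), roughly 0.05 µM MK2206 for partly reduced (about half), and 1 µM for essentially abolished (under about 10%), keeping the drug present during stimulation. The middle dose is the most likely to miss, so check surface Glut4 across half-log steps from 0.01 to 10 µM before committing the large dishes.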